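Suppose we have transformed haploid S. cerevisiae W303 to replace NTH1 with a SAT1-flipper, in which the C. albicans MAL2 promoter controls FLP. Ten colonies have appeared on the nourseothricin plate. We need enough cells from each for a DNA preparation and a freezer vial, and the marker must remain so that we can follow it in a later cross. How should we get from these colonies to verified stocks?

Begin with what makes a colony resistant. Its SAT1 gene lies on a segment that FLP can remove. Glucose ought to keep FLP off, but this promoter leaks in S. cerevisiae, so a correct clone probably keeps shedding sensitive cells.

Next, consider the ways to expand it. In nourseothricin broth, these strains grow poorly, so a routine overnight can make a true transformant look false. That observation comes from W303 and is qualitative. Its size and dose dependence are unreported, and excision is an untested explanation. In plain broth, any cells that lose the marker can accumulate. On selective agar, the clones grow while selection continues. It follows that the cells should be raised on agar.

1. Streak the candidates and their parent on YPD plates with 10 or 75 µg/mL nourseothricin. Use a dose that blocks the parent and lets transformants thrive, without assuming that the 100 µg/mL used for natMX will suit.
2. Allow two to three days at 28–30 °C.
3. Since area now replaces culture volume, spread one colony per clone over about 2 × 2 cm of fresh selective agar. Grow for one to two days, adding patches if needed. These sizes and times are practical starting points.
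4. Scrape cells into water for DNA and into 15% glycerol for storage at −80 °C. Revive them on selective plates.
5. Confirm both junctions by PCR. A mixture would also pass, so use flanking primers to look for the shorter excision product.
6. Spread equal volumes of one dilution on selective and plain YPD. Only marker carriers should grow on the first, while all viable cells grow on the second. Therefore, estimated retention = selective colony count ÷ plain colony count.

If some later step demands liquid, keep the culture brief and drug-free, and regard it as possibly mixed.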